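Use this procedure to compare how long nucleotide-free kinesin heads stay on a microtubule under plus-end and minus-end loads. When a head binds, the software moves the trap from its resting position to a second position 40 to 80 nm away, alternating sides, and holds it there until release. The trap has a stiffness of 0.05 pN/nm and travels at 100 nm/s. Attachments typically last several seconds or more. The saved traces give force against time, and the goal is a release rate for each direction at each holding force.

Holding-force lifetimes can mislead when a trap jumps almost instantly, loading the bond at thousands of piconewtons per second and possibly changing how it breaks. Here, stiffness times travel speed is 5 pN/s, which is already as gentle as the slow ramps used to check jump experiments. There is no loading spike, so analyze the lifetimes in the ordinary way.

1. Confirm each microtubule's polarity and each bead's calibration. A polarity error swaps the directions, and a stiffness error puts events at the wrong force.
2. Keep attachments that end in one clean return to baseline. Release in several stages suggests that more than one head was bound.
3. Calculate the holding force from the bead's displacement from the trap center. Trap travel overestimates it because the linkage stretches.
4. Start the clock when the force levels off. Heads that let go during the approach never experienced the holding force and do not belong in its estimate.
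5. Group events by direction and measured force, using identical bins on both sides so that you compare equal loads.
6. Divide the number of releases in each bin by the total time spent bound at that force. Include time from attachments that outlasted the recording, because omitting them inflates the rate.
7. Plot survival on a logarithmic axis. A roughly straight line supports a single rate, while clear curvature calls for more than one component.
8. Bootstrap over beads to obtain confidence intervals on the rates and their ratio, since events from one bead may share a molecule and a calibration error.
9. Report both rate curves with the trap settings, so that others can reproduce the conditions. If the interval for the ratio excludes one, conclude that release depends on pulling direction at that load.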